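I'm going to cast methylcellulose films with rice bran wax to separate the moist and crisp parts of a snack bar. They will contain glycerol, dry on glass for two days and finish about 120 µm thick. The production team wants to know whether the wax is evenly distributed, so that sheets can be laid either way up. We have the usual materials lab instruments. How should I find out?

You need a map of one component in a mixture that has had a long time to rearrange. Such a map is dependable when the component carries a signal of its own. If you identify it by shape alone, you tend to find it where it forms recognisable objects and miss it where it blends into the surrounding texture.

The customary freeze-fracture SEM would find your wax globules readily, but might overlook a wax-rich face. You could then declare a lopsided sheet reversible. In slowly dried pea protein films, candelilla wax can occupy unequal layers on the top and underside while the fracture shows only globules in a compact matrix, probably because the image is mainly topographic. Methylcellulose may differ, so treat this as something to test.

Give the wax its own signal by adding Sudan III before emulsifying. Keep your two-day drying, mark the glass side, and cut cross-sections for differential interference contrast microscopy at about 200×. Compare both edges with those of a wax-free sheet, noting the width of any coloured bands. Follow with SEM of several areas on each face at 1000–2500×. Tell production that the wax is evenly distributed only if the colour is uniform and both surfaces bear that out.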